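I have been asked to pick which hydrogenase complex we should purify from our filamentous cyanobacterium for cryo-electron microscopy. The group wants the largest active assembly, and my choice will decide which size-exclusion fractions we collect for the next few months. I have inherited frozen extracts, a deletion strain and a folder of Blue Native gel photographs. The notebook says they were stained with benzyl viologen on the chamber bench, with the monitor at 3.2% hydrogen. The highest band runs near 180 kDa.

I need to stain a fresh gel under 100% hydrogen before choosing anything. Dissolved hydrogen is about 0.8 mM times its partial pressure in atmospheres, so those old gels had roughly 26 µM. It serves as substrate and helps reactivate oxidized enzyme, and some complexes may need much more than others. A larger, strongly active assembly could be sitting in a blank part of these photographs, and I would spend months discarding it.

I'll run duplicate chilled, anoxic gels at 300 µg per lane, including the deletion strain. In the chamber, I'll seal one in anoxic buffer with 1 mM benzyl viologen. Then I'll flush the vessel with pure hydrogen at the vented station, keep it under that gas, and photograph it unopened until nothing new appears. The other gets chamber gas with the same dye and time. The evidence comes from only one enzyme, so ours may show no difference.

My candidate will be the largest band under pure hydrogen that the deletion strain lacks. I'll check it by mass spectrometry, remembering that proteins migrating together need not form one complex.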